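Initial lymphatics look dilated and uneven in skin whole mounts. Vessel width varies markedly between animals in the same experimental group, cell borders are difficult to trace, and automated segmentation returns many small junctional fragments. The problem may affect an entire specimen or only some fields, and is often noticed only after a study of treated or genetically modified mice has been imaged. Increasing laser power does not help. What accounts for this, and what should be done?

The likeliest cause is uneven specimen preparation. Delayed or poor fixation, drying and stretching distort vessels and break up junctional staining, which extra laser power cannot restore. Next come poor antibody penetration and real swelling from inflammation.

Check blood vessel junctions in the same fields. If they are also ragged, suspect preparation, while fading with depth suggests penetration. Crisp blood vessels beside abnormal lymphatics favour biology, although initial lymphatics normally have discontinuous buttons. In that case, compare with littermate controls and inspect the collectors they drain into, since severe collector damage can disorganise buttons even in genetically untargeted initial lymphatics.

On spare controls, fix skin immediately, flat but unstretched, in fresh 4% PFA for two hours at room temperature. Remove fat or cartilage, keep it wet, extend antibody incubation and mount with spacers. Then process groups together, checking quality before imaging everything.

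For existing images, exclude fields with preparation damage, blind to group. Restaining can rescue poor penetration, but bad fixation needs new tissue.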